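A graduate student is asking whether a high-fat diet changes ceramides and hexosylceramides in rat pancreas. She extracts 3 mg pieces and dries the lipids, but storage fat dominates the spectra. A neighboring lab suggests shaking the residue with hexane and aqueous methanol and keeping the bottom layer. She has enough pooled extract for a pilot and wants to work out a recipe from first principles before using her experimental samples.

Each peak area is the product of the starting amount, the fraction surviving cleanup and the instrument response, divided by the dilution. The surviving fraction is f = M/(M + H), with M and H denoting the amounts in the methanol and hexane layers. A good recipe makes f small for fat while keeping it high for the targets.

Water controls this balance. It lowers the hexane content of the methanol layer, which probably explains why weakly polar lipids leave that layer. Hexosylceramides and the major phospholipids stay, so their healthy peaks say nothing about ceramides.

At equal response and dilution, signal relative to anhydrous methanol equals f(wet)/f(anhydrous). For ceramides in one 2:1 hexane/methanol partition, that ratio is roughly three quarters at 2% water and below one half at 5%, with no evident chain-length trend. Absolute recovery may be lower still. Since 2% already removes most triglycerides and cholesteryl esters, the familiar 95% methanol sacrifices ceramide for little benefit.

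She should therefore spike the tissue with class-matched standards, including deuterated ceramide, then extract and dry it. She adds 2 mL of hexane and 1 mL of methanol with carefully measured 2% water, vortexes for three 30-second bursts, and spins for five minutes. She dries the bottom layer under nitrogen at 30°C and redissolves it at a higher concentration than the crude extract allowed. Because f cancels in the analyte-to-standard ratio, quantification survives the loss, although sensitivity is not restored.

Fattier tissue needs its own check. Her pilot should cover 0%, 2% and 5% water in triplicate, with both layers corrected for response and dilution. She should verify that standards follow endogenous lipids and adopt the driest mixture that clears enough triglyceride.

If recovery remains poor, she can back-extract the hexane with fresh methanol phase. Each round leaves 1 − f behind, so n equal extractions theoretically recover 1 − (1 − f)^n. Fat carryover then needs rechecking.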